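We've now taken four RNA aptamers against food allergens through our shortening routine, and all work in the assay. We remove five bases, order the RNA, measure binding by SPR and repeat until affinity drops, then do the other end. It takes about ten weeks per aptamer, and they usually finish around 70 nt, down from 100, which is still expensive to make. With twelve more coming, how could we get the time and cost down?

I'd replace the serial walk with one parallel screen of structure-guided truncations, transcribed in house. Stopping at the first drop in affinity may be leaving your aptamers longer than they need to be. A partly trimmed, dispensable stem can leave a remnant that mispairs with the binding core, so several cuts in a row may fail while a deeper one binds again. End trimming also can't remove anything internal.

- Predict each fold, using related sequences from the selection if you have them, and design 15 to 25 variants. Include isolated domains, end cuts that remove whole hairpins, stems shortened on both strands, and internal arms replaced with tetraloops.
- Make them with T7 polymerase from inexpensive DNA oligos, adding a common tail for capture on the SPR chip through a biotinylated complementary oligo. Check that the tailed parent still binds.
- Rank them at two allergen concentrations alongside the parent, keeping the shortest good binders even when longer ones fail, then combine tolerated deletions in a second round. Strengthening the closing stem often rescues a short variant.
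- Buy only the best two or three as untailed synthetic RNA, for full kinetics and testing in food extract.

Allow roughly four to six weeks for a batch of several aptamers. Lengths of 30 to 50 nt are often achievable, though some will need more. Where predictions are ambiguous, use SHAPE probing, or map the boundaries by partially hydrolyzing end-labeled RNA and running the fragments that still bind on a sequencing gel.

Put one of your finished 70-mers in the first batch, since its existing data will check the method and it may shrink further. At each end, cut past the whole structure where you stopped. If binding doesn't return, your original boundary stands.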